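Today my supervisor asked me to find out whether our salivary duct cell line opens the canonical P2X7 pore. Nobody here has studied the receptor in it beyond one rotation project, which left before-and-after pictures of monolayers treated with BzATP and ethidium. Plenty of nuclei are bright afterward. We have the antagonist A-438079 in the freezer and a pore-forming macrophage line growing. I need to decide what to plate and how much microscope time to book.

I could just count those nuclei against the macrophages, but what would a match tell me? Ethidium is small enough that cells with restricted permeability could reach the same total. I need to know whether something bigger enters, so I'll order TO-PRO-3.

Two cell types, two dyes and three treatments (vehicle, BzATP, and BzATP with A-438079) make twelve conditions before replicates. I'll plate extra wells to confirm that the calcium response needs external calcium and falls with the antagonist.

Still pictures would also hide a lag, so I must book enough time for movies of at least 20 minutes, with frames seconds apart, at 37°C and controlled pH. For each dye, I'll record how many cells cross the vehicle mean plus three standard deviations, and when. Shedding cells can stain regardless, so I won't count them.

I'll consider the pore supported only if both dyes enter and A-438079 inhibits that entry. Should the duct cells refuse TO-PRO-3 while the macrophages accept it, I can claim only ethidium permeability under these conditions. I would then push the dose and duration, look for truncated receptors, and try differentiated cultures. If the macrophages refuse it too, I have an assay problem.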